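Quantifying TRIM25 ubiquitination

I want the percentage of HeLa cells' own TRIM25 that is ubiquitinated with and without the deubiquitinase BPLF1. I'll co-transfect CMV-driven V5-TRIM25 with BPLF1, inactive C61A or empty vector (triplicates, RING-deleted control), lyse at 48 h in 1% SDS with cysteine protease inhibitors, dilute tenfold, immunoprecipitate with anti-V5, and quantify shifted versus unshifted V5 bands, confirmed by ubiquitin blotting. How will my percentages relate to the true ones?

The obvious reading is that shifted V5 signal divided by total V5 signal estimates the ubiquitinated fraction of cellular TRIM25. Denaturing lysis and inhibitors preserve the conjugates, so it is a reasonable estimate for the tagged protein.

However, anti-V5 measures only the transfected copy. For the percentages to carry over, ubiquitination would have to be insensitive to TRIM25 abundance. That is unlikely, because TRIM25 ubiquitinates itself, its RING activity depends on self-association, and CMV-driven expression commonly far exceeds native levels. Overexpression will probably raise basal ubiquitination. It also changes the ratio of TRIM25 to BPLF1 and partners such as 14-3-3, so the bias need not be equal across conditions, and even the apparent BPLF1 effect may differ. The C61A and RING-deleted controls test which activities are required, but both operate at the same artificial abundance.

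Your percentages therefore describe overexpressed V5-TRIM25. They probably overestimate the endogenous baseline, and no fixed correction will recover the true values. Keep the denaturing lysis, omit V5-TRIM25, and immunoprecipitate and blot with validated anti-TRIM25 antibodies, or tag the endogenous locus. Compare BPLF1, C61A and empty vector in sorted or uniformly expressing cells so that untransfected cells do not dilute the effect.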